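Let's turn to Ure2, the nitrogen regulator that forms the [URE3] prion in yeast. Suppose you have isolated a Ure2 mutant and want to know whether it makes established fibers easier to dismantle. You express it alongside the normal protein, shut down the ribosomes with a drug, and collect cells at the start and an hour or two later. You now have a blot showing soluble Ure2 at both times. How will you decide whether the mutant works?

Most of you want the second band to be darker. But stopping ribosomes does nothing to stop fiber ends from capturing monomer. Where fragmentation is slow, capture wins and the soluble pool drains. A mutant could release enough to cancel that entire loss, and you would see two identical bands. Your benchmark has to be what wild type does over the same interval.

So build two strains with the same prion variant and equal total expression, one with two normal copies and one with a normal and a mutant copy. Pilot the wild type, starting around 100 minutes, to learn whether and when its pool falls.

Next, sample at least five log-phase cultures of each. Split them, giving half cycloheximide and half cycloheximide plus 3 mM guanidine hydrochloride to inhibit Hsp104. Sample again at your chosen time.

Measure soluble protein by gel entry after 2% SDS at 53°C, and total protein after boiling. Those are Sup35 conditions, so check that Ure2 fibers survive the milder treatment. If you centrifuge instead, prove that your supernatant holds monomer, because aggregates shrink. For every culture, divide soluble after by soluble before, and call that R.

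Now, here is what matters most. You need two statistically supported differences. With cycloheximide alone, the mutant's R must exceed the wild type's, whether or not it exceeds 1. And guanidine must lower the mutant's R, bringing back the decline. Why? A protein that simply couldn't join fibers would stay soluble even with Hsp104 inhibited. Wild type with guanidine shows you the drug's general effect.

Run semi-denaturing agarose gels too, looking for smaller polymers with cycloheximide and larger ones when guanidine is included. Don't demand curing, and try a higher proportion of mutant before accepting a negative.

Finally, you have inferred release without establishing its rate or net clearance. The evidence rests on one Sup35 mutant and a model, so Ure2 needs its own baseline and a verified disaggregase control.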